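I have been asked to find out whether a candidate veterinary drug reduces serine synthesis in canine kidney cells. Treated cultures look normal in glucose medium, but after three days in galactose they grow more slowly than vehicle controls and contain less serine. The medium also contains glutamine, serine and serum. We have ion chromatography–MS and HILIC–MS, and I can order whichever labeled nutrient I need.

I need a tracer that reaches 3-phosphoglycerate (3-PG), where serine synthesis starts. My instinct is to label something the cells already consume, but galactose enters glycolysis slowly, and glutamine puts little label into 3-PG even over days. I would be comparing faint signals.

The tracer need not be the growth sugar, though. Glucose labels 3-PG within minutes, and a defect built up over days can outlast so brief an exposure. That gives me a plan.

1. I will grow both groups in unlabeled galactose for 72 hours, seeding the treated cells more densely so that numbers match at harvest.
2. I will pilot the dose of [U-¹³C₆]glucose and choose the lowest that labels 3-PG well.
3. I will spike it into the existing medium as a small volume of concentrated stock. I will neither wash nor refeed, since that disturbs the culture.
4. I will quench and extract separate wells at 10 and 30 minutes, with at least three replicates per group and time.
5. I will measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
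6. After natural-abundance correction, I will calculate each labeled fraction as M+3 divided by the sum of M+0 through M+3.

My first check is that 3-PG labeling is substantial and similar in both groups. If so, lower phosphoserine and serine labeling points to a block downstream of 3-PG. If not, dividing the product fractions by the 3-PG fraction gives an approximate correction. I will favor 10 minutes if phosphoserine plateaus, and 30 if medium serine dilutes the signal.

The evidence for this approach is narrow, so I will also measure unpulsed cultures. Accumulated 3-PG with depleted phosphoserine and serine would support a preexisting block. My report will describe how newly supplied glucose is routed, without claiming absolute flux on galactose, and will note that a rapidly reversed defect could be missed.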